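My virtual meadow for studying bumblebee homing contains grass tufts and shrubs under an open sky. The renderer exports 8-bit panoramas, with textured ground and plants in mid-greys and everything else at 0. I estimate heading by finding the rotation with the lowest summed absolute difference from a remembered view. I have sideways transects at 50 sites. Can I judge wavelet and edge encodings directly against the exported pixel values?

Your renderer already writes the sky as 0. Pixel matching is handicapped when a bright sky creates overwhelming contrast with vegetation, because edges and wavelet details then gain merely by discarding that brightness. The remedy is to zero the sky, which would leave your files unchanged. Use the exported pixels as your baseline.

Compare them with Canny edges and first-level vertical Haar detail magnitudes at 0.5, 1, 2 and 4°/px, adding horizontal details at the coarser scales. Along each transect, mark headings more than 22.5° wrong as failures. Score each encoding by the displacement at which five of the 50 sites fail, and see whether other angular cutoffs preserve the order. Then rerun with pitch and roll of 5° and 10°, and with an extra shrub blocking the view.

An encoding that wins this comparison has improved on pixel intensities under those conditions. Do not be surprised if pixels are competitive. With level views, wavelets have their best chance at 0.5°/px, where the fine texture of distant plants survives.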